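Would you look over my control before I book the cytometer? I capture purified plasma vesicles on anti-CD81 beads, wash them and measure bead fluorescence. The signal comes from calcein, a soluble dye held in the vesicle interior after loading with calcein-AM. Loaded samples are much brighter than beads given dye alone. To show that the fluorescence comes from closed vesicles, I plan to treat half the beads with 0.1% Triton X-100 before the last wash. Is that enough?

Yes, detergent lysis suits this experiment. It can mislead when an assay captures one surface protein and detects another, because fragments may keep both. Tween-20 can even increase that kind of signal, making extended sonication the better-supported control. Your fluorescence, however, comes from soluble dye enclosed by a membrane. Once the membrane opens, the dye escapes, and any fragments left on the beads no longer hold it.

Go ahead as planned:

1. Divide the loaded beads evenly between two tubes.
2. Add Triton X-100 to 0.1% in one and the same volume of buffer to the other.
3. Incubate both for about 15 minutes in the dark, then wash them identically.
4. Take dye-only beads through each treatment as blanks.
5. Subtract the matching blank from each median fluorescence, and divide the detergent value by the buffer value.

A ratio near zero supports membrane-enclosed dye. If substantial fluorescence remains, check for incomplete lysis or insufficient washing.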